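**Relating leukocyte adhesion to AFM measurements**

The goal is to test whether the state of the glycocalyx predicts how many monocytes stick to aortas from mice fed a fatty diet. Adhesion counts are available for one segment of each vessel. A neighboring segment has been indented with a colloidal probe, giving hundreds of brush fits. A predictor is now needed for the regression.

**What to avoid:** Pooled length confuses thickness with coverage. Exposed cells stiffen under load and are fitted as short brushes, so adhesion associated with gaps could be blamed on thinning.

**What to do:** Split the fits using a two-component Gaussian mixture of log deep modulus and log length. Calculate two predictors per mouse: the proportion in the soft, long, covered cluster, and that cluster's mean log length. Ignore all other lengths.

**What to verify:** These labels lack confirmation by staining. Look for two real clusters, and distrust maps showing random speckle.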